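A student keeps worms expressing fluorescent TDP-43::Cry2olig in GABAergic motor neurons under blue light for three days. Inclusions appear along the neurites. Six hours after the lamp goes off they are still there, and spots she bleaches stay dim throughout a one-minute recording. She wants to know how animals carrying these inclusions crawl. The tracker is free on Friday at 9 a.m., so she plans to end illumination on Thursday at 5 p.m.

A photobleaching trace reports only exchange fast enough to show during the recording. Suppose material leaves an inclusion with half-life h. The fraction lost in time t is

f = 1 − 2^(−t/h).

For an illustrative h of six hours, one minute removes about 0.2%, which is lost in noise. Her sixteen-hour wait would remove about 84%. A flat trace thus fits both permanent inclusions and ones largely gone by Friday.

Seeing them at six hours does not settle the matter either. These inclusions can remain immobile that long, yet dissolve at around twelve hours, with fluorescence eventually becoming mainly nuclear. That timing is a qualitative estimate for low expression, and other labs' results are mixed, so she needs to measure it in her strain.

The measurement follows from what contributes to a count.

1. Blue imaging light can reactivate Cry2olig, so use separate cohorts at lights-off and after 1, 6, 12, 16 and 24 dark hours.
2. The tag clusters by itself and can be slow to regain mobility after long illumination, so run Cry2olig-only worms alongside.
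3. Counts depend on length, so always score the first 20 micrometers of neurite. Call the mean N(t).
4. Some inclusions may form without light, so subtract D(t), the mean in age-matched unilluminated worms. Dividing by the starting excess gives the fraction remaining: R(t) = [N(t) − D(t)] / [N(0) − D(0)].
5. Degeneration can also lower counts, so confirm reversal by finding mainly nuclear signal in intact neurons.

Tracking belongs where R is near one. Until she has that curve, she should shift illumination to end on Friday morning, start immediately, finish within six hours and image siblings to confirm inclusions. She should also track dark-kept fusion worms and illuminated Cry2olig-only worms, since both can have crawling defects. Her original schedule would be a recovery experiment.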